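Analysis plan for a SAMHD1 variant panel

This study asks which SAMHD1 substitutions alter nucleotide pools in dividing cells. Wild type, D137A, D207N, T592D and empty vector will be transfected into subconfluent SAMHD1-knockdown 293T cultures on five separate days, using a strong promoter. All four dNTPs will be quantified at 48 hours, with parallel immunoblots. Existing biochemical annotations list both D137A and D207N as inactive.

Only the catalytic mutant D207N, at matched expression, will serve as the hydrolase-dead reference. D137A will be analyzed separately, because regulatory mutants that appear inactive in vitro can still lower pools when overexpressed. We predict D207N near vector, D137A intermediate and T592D near wild type.

For each nucleotide, we will report retained depletion, (vector − mutant) / (vector − wild type), with an interval across transfection days. Published findings are inconsistent, so no effect size is assumed. The analyst should verify the ranking in pilot samples, including that D207N scores near zero.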